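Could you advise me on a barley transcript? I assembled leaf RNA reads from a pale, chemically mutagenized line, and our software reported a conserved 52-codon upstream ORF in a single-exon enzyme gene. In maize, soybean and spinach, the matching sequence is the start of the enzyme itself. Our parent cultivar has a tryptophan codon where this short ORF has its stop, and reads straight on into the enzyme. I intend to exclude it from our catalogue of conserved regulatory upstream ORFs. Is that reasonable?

Real regulatory upstream ORFs can appear fused to the main protein in roughly a quarter of homologous transcripts, because their genes also make fused splice variants. Distant fusions alone therefore cannot justify exclusion.

Your parent cultivar settles this case, though. Its reading frame is continuous, and the split comes from a nonsense mutation in your line, with no splicing involved. The conserved segment is simply the enzyme's N-terminus.

Exclude it as planned, without tallying fusions across species. Use the parental sequence for the gene model, and record the premature stop as a mutant allele.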